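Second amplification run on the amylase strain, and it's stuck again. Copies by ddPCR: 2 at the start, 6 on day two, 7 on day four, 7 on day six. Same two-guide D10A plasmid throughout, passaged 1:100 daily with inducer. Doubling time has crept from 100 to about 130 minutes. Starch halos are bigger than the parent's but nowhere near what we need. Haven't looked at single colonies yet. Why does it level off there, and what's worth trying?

My best bet is that amylase burden is balancing the expansion. Your doubling time has risen 30%, so cells that lose copies or stop amplifying can quickly gain ground at 1:100 daily. The 7 is only an average, though, so start with single colonies.

Plate day six without inducer and check about 20 for copy number, halo and growth. The likely explanations, in order, are:

- Burden is selecting against long arrays, in which case high-copy clones will grow slowly even without inducer. Repress amylase during expansion if the promoter allows, or swap in a regulated one. Otherwise, use two-day rounds and restart from the best clones.
- Nicking has stopped through plasmid loss, guide cassette recombination or target mutation. Check the marker and sequence the guides and both sites. Retransform with fresh plasmid, changing guides if the sites have mutated.
- The pair is causing contraction as well as expansion. Suspect this if copies vary widely without tracking growth, and try each guide alone. If both are strong alone, try swapping one for a moderate guide, since unequal nicks can expand an array faster than two strong ones.
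- The ddPCR is undercounting linked copies. Digest between repeats, outside the amplicon, if you aren't already.

Measure supernatant activity per OD too, since halos are only roughly quantitative. If activity stops rising with copy number, secretion is limiting, and a different signal peptide or growth at 25 °C is a better next step than more copies.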